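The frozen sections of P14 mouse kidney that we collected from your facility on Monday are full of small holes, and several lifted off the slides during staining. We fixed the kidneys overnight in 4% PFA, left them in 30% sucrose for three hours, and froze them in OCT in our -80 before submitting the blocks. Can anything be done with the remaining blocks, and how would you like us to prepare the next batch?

The holes are most likely ice crystal damage, because three hours in sucrose is too short for a whole kidney and blocks freeze slowly in a -80. Unfortunately, that damage is permanent, but the remaining blocks may still serve for locating a signal.

We suggest recutting one block and checking it unstained, since some regions may be better preserved. If it tears, thaw it in PBS, leave it in 30% sucrose overnight and refreeze as below. This can improve cutting, although fine morphology will need new tissue.

The lifting probably reflects the same damage, possibly with insufficient drying. Use charged slides, dry sections for an hour at room temperature before staining, and wash gently. If you need heat retrieval, try about 70°C for longer instead of boiling.

For the next batch, please halve the kidneys, fix in 4% PFA at 4°C for four hours to overnight, and rinse in PBS. Move them through 15% and then 30% sucrose at 4°C until they sink in each, usually overnight for the second step. Blot, soak in OCT for 30 minutes, and embed cut face down. Freeze in isopentane chilled with dry ice, store sealed at -80, and bring the blocks on dry ice. Send one ahead so we can check it before you freeze the rest.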